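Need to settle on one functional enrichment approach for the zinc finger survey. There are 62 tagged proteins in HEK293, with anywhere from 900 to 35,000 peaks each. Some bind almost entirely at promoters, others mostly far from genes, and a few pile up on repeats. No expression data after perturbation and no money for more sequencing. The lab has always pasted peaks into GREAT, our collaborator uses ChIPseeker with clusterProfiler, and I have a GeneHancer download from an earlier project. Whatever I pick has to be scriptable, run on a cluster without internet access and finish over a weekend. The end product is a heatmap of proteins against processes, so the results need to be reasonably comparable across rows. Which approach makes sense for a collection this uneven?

I'd use Poly-Enrich, from the Bioconductor package chipenrich. It models peak counts per gene while adjusting for locus length, which suits both sparse and dense binders, and it runs offline.

1. Install it with chipenrich.data in a container, and time your largest dataset before submitting all 62 as a job array.
2. Remove blacklisted regions and use peak summits and one GO Biological Process release, limited to sets of 15 to 500 genes.
3. Assign peaks with the enhancer plus 5 kb promoter definition, saved locally, lifting them to hg19 if needed. It follows enhancer links where they exist, since enhancers often skip genes, and uses the nearest gene elsewhere, since dropping unlinked peaks loses real signal.
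4. Run promoter and distal peaks separately as well, where numbers allow. Terms shared by most promoter binders often just reflect active promoters.
5. Colour the heatmap by effect size and mark FDR below 0.05, because colouring by p-value partly ranks proteins by peak count. Collapse redundant terms once for the whole matrix.
6. Annotate rows with peak count, promoter fraction and repeat fraction, then rerun with each protein's top 900 peaks to see which patterns survive.

Test the repeat binders for repeat family enrichment too. For KRAB proteins, an empty GO row may be the right answer.

Local rGREAT is a good alternative if continuity with the lab's results matters, provided you cache its annotations and require both binomial and gene-based support. ChIPseeker with clusterProfiler is reasonable for promoters but favours large loci with distal peaks. I'd skip GeneHancer, since step 3 already supplies links pooled across cell types.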